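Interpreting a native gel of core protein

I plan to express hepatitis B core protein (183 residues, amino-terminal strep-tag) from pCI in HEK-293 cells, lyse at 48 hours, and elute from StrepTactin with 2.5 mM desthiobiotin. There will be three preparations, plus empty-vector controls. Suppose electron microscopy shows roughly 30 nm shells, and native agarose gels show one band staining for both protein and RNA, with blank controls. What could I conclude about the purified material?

Let's imagine we report RNA-containing capsids and turn out to be wrong. What could the empty-vector controls have missed? They exclude material that binds the resin by itself, but they can't reveal RNA that sticks to the outside of core particles, because they contain no core.

How likely is that to explain our band? Nearly all the stained RNA would have to be external, survive lysate nucleases and washing, and travel with the shells as one discrete species. Yet the 183-residue protein carries its arginine-rich RNA-binding tails mainly inside the shell, where they capture RNA during assembly. External RNA would also tend to give smearing or aggregates. We may have a little, but it is unlikely to dominate.

Could we be overlooking empty shells? Yes, because phosphorylation in mammalian cells reduces RNA packaging, and empty and filled capsids can migrate together. That limits claims about occupancy, but the RNA is still there.

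So we can conclude that the tagged core assembles into capsid-like particles of the expected size that carry RNA, very probably packaged cellular RNA, since no viral pregenome is supplied. We can't say that every shell is filled. RNase resistance would confirm enclosure if we wanted to demonstrate it directly.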